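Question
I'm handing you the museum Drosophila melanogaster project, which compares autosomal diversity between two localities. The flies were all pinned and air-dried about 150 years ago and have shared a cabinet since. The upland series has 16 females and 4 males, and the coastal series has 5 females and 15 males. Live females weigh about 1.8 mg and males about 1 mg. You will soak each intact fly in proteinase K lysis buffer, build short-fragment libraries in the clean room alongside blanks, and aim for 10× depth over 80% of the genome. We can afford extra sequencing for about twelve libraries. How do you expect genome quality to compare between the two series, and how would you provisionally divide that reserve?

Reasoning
My first thought is that the upland series should do better, since its flies averaged 1.64 mg alive against 1.2 mg on the coast. But that is only about a third more tissue, and even a male starts with vastly more genome copies than we need. What matters after 150 years is the fraction surviving as mappable fragments, which can vary far more than body mass does.

So what would set that fraction? Age and cabinet are shared, which largely removes storage as an explanation and leaves the days after death. Nucleases and gut bacteria work while tissue stays wet, and a plump, egg-filled female should dry more slowly than a small male. Much of her extra weight is also egg cytoplasm, with little nuclear DNA. She could therefore yield shorter fragments and fewer usable molecules. Soaking intact flies gives her no obvious advantage either, since she has less surface for her volume. Against this, both sexes are tiny and might dry quickly enough to escape much difference.

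Could males look worse anyway? Their single X gets half the depth and makes up roughly a fifth of the mappable genome, so they could miss your 80% target with excellent DNA. That does no harm to autosomal diversity, so I would apply the target to autosomes only.

Poor upland libraries could equally reflect how that collector killed or dried the flies. The four upland males and five coastal females give us a rough way to distinguish these possibilities, because a sex effect should appear within both localities. Either way, uneven damage and depth could pass for a difference in diversity.

On balance, I expect the mostly male coastal series to give better genomes, though my confidence is modest because the drying argument is an inference, and results differ between labs on whether smaller specimens really give better genomes. I would pencil in eight top-ups for the upland series and four for the coast, releasing them once the first reads show which libraries fall short on autosomal depth and still have unique molecules left to sequence.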